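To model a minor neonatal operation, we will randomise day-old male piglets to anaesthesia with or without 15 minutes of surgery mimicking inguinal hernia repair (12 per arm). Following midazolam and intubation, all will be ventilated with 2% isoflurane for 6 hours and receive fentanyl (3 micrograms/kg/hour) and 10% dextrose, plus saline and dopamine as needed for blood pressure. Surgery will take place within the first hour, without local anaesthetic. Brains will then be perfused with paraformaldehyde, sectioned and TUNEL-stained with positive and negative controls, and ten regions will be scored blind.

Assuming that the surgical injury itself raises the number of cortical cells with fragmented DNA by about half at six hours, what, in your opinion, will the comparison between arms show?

Both arms will carry a background of developmental and isoflurane-induced cell death, so I first considered whether this could hide the surgical effect. Even if isoflurane raises the count several-fold, TUNEL-positive cells should remain sparse, roughly a percent of cortical cells or less. The stain won't saturate, and there is little reason to expect vulnerable cells to run out. The five or so hours after surgery are early for DNA fragmentation, but your assumed increase is already present at six hours, and perfusion will preserve it.

Unequal physiology is another possibility. Surgery may raise heart rate and blood pressure for some tens of minutes out of 360, and a small groin incision should lose a millilitre or two from a blood volume of roughly 120 to 150 ml. To mimic or cancel a 50% increase, you would probably need sustained hypotension or hypoxia, or a temperature difference of a degree or two for hours. That is unlikely in ventilated animals with pressure support and routine warming. The main circulatory stress is isoflurane, which both arms share. They also share fentanyl, and any blunting of nociception is already included in the effect you assume under this regimen.

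That leaves the size of the signal against variation between piglets. As a rough illustration, counts of 20 versus 30 cells per square millimetre, with standard deviations of 30 to 40% of each mean, give a difference of 10 with a standard error of 3 to 4. Twelve per arm would then provide roughly 65 to 85% power.

I expect the operated piglets to show about 1.5 times as many TUNEL-positive cortical cells as controls. The difference will probably be significant for cortex as a whole, though not in every region, and can fairly be read as the effect of adding surgery to this anaesthetic.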